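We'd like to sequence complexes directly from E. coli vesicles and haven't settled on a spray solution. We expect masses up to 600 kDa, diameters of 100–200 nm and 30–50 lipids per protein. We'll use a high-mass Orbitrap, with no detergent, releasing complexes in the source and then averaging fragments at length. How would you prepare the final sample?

People usually fret about mass range, but your instrument covers those complexes comfortably.

The more telling figure is how little material surrounds each target. The effort needed to free something probably scales with what must be stripped away, whereas tight packing brings a separate risk of clumping.

You have about a twentieth of the lipid found in lipid-rich synthetic liposomes. Copying their strong superchargers would address a burden you lack, while aggregation could cut your averages short and leave complexes unidentified.

For a membrane this dense in protein, use a mild supercharger. Plain glycerol happens to stabilize the vesicles too, so make an exception to the rule about removing it. After cleanup on a 100 kDa filter, bring the sample to 500 mM ammonium acetate, 5% (v/v) glycerol and roughly 300 μg/mL protein. That concentration is only a starting point. Run it beside a sample without glycerol, changing nothing else, and look for extra resolved complexes and spray that survives about 2,000 microscans.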